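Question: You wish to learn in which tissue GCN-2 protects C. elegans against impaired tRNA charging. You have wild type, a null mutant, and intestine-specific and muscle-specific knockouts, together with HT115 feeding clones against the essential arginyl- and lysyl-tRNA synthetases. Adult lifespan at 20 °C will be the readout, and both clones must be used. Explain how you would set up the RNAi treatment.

Model answer: Mapping protection requires a stress under which protection matters. When the stress is withdrawal of a necessity, its depth is critical: an animal can probably adapt to scarcity, but not to near-total absence, and so harsh treatment makes different genotypes converge.

Here a tissue is implicated if its knockout dies sooner than wild type. Conventional induction with 1 mM IPTG can erase that gap even for the null on the arginyl clone, so every tissue could be wrongly excluded. Nor will one lower dose necessarily suit both clones. As a matter of experience, 0.25 mM is mild for the arginyl clone, but can still cost over 40% of lifespan with the lysyl clone.

I would therefore titrate each clone separately to partial knockdown. I would test 0.1, 0.25 and 1 mM on late L4 wild type, with fixed induction time and matched plates, going lower if needed, and aim for about a 15–20% shorter life. After confirming that the null separates from wild type, I would run all four strains and compare 1 − (mean lifespan on RNAi / mean lifespan on identically induced empty vector).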